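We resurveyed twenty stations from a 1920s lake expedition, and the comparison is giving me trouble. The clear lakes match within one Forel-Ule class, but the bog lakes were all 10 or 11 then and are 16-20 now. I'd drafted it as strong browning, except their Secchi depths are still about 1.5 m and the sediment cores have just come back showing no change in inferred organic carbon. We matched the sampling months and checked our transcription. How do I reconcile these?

The expedition probably used Forel's original scale, which stops at 11, without Ule's brown extension to 21. Bog lakes would then pile up at the top of the scale, while clear lakes would read correctly. That also fits the unchanged Secchi depths and cores.

- Look for any value above 11 anywhere in the expedition's records. Finding none supports a ceiling, especially if the methods say only "Forel".
- Read the field notes. A lake scored 11 but described as brown or tea coloured would nearly settle it.
- If the methods name Ule, check how the tubes were numbered, since a separately numbered brown series would need converting.
- If the records are silent, ask someone unfamiliar with your results to score a few bog lakes using only tubes 1-11. Scores of 10 or 11 would show that the scale alone can produce the pattern.

If they did use all 21 classes, suspect deteriorated brown standards next. Real colour change without more carbon is possible through increased iron, but a shift this large should also have reduced Secchi depth.

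I'd withdraw the browning claim and treat the old bog readings as "10 or higher". Keep the clear lake comparison, and report that transparency and cores give no evidence of browning in the bog lakes, although modest change could lie within their uncertainty.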